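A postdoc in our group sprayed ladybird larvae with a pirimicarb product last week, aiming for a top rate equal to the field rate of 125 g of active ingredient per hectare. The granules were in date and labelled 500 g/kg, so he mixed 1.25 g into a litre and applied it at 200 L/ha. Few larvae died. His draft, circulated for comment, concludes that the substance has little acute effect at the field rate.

Measure the pirimicarb content of those granules before making that claim. His arithmetic is correct, but it rests on a printed figure that neither an expiry date nor a calibrated sprayer verifies. Shortfalls of about a quarter are possible, as are excesses above a third. These sizes are not well established, and only an assay can say where his pack lies. If it were a quarter short, his top treatment would have been about 94 g/ha, leaving the field rate untested.

He should send three representative portions for validated chromatography with a certified standard and check recovery and agreement between them. Any aliquots frozen at spraying with spiked stability controls should be analysed too. The rate he can defend, in g/ha, is the solution's measured g/L times the measured deposit in L/ha.

If he lacks those measurements, or the rate falls short, he should spray again. The mass per litre becomes 1.25 g × 500 ÷ assayed content (g/kg). This time he should analyse each stirred solution as loaded and weigh sprayed discs before, during and after the run.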